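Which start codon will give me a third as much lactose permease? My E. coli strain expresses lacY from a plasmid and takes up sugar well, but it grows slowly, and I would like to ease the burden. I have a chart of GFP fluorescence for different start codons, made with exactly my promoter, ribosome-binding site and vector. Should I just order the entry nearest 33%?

Picking from a GFP chart is the usual shortcut, but codon strengths can shift severalfold and swap order on another gene, even among the common starts. Matching the upstream DNA does not prevent this, probably because the coding region also affects mRNA folding. Randomize the start of lacY itself, using primers with N at all three positions. Screen about 100 colonies for growth and uptake against the parent, which gives a 99% chance of a hit if any three codons would suit. Then sequence, rebuild and retest your best clones.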